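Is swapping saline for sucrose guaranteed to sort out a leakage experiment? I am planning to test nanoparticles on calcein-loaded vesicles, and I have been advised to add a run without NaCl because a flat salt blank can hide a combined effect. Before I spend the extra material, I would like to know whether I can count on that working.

You can count on it to test whether the medium matters, whatever the mechanism. With 10 nm citrate-stabilised gold and fluid phosphocholine vesicles, leakage is rapid in NaCl and negligible in sucrose, although salt alone does almost nothing. Whether leakage also falls for other particles or lipids is an open question.

Divide one vesicle preparation between saline and sucrose, each matched to the measured internal osmolarity, and run both with and without particles. Continued release in sucrose is informative too, since it shows added salt is unnecessary. Spend the material, and report both blank-corrected, detergent-normalised values with their media.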